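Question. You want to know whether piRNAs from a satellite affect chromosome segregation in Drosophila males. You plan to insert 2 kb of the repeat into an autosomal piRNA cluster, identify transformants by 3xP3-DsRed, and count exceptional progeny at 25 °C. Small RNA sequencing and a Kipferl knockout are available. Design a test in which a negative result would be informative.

Model answer. The selection method puts a strong promoter inside a heterochromatic locus. Such a promoter may change how nearby transcripts are made or routed, leaving them plentiful but inactive. Here 3xP3 could allow satellite reads to rise while segregation stays normal, and the satellite would be wrongly dismissed.

A retained marker can mask a cluster insert's effect despite confirmed overexpression, although the evidence is limited to one construct. I would therefore flank DsRed with loxP sites, excise it with Cre, cross Cre out, and check by PCR that the insert remains. I would compare parental, marked and marker-free chromosomes in one background, judging by the last.

For corroboration I would raise the RNAs from the native satellite, accepting Kipferl knockout for this only if replicated sequencing showed more of them in testes of the assayed genotype.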